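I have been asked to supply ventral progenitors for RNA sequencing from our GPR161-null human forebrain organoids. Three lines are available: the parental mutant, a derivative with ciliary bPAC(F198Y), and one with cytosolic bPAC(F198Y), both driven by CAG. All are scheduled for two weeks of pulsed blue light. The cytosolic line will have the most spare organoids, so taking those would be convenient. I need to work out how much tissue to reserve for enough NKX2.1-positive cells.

My cell budget cannot assume that those spare organoids will stay as ventral as their parent. In this mutant, prolonged activation of strongly expressed bPAC reduces NKX2.1- and NKX2.2-positive progenitors even when the enzyme sits in the cytosol. I would come up short, and the cells I did sequence would have been through two weeks of a dorsalising treatment.

Why should an untargeted enzyme do that? Sustained production might let cAMP spill into cilia, or cAMP elsewhere in the cell might act on these progenitors even at low doses. Either is only a possibility, and my choice of tissue is the same under both. It does mean I cannot count on turning the lamp down to fix things.

I will stain a few lit parental and lit cytosolic organoids side by side and count the NKX2.1-positive fraction. A lower value in the cytosolic line will confirm its activity in our hands, and the parental value will tell me how much tissue to reserve. Today I will expand the parental mutant, and the sequencing material will come from that line.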